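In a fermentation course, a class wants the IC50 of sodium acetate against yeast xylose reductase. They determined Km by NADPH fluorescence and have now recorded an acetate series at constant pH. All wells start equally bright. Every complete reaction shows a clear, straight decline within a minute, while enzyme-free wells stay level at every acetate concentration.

**1. What would a hasty verdict get wrong?**

Rejecting these fluorescence traces would waste sound data, since every reaction clearly outpaces its blank.

**2. When would product measurement by mass spectrometry be needed?**

It is needed when slow turnover and a quenching inhibitor let blanks rival or overtake reactions. Here acetate leaves brightness unchanged and the blanks are flat.

**3. How should the class proceed?**

They should express blank-subtracted initial slopes as percentages of the acetate-free control and fit activity = 100/[1 + ([I]/IC50)^h], where h describes the curve's steepness.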